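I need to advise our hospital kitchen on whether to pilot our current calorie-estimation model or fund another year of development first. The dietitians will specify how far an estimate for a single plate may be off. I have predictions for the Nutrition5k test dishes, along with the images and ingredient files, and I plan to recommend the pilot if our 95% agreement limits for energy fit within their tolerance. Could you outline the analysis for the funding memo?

Your recommendation depends on the width of those limits, so check the reference values before calculating them. Under 1% of Nutrition5k's test dishes carry grossly overstated weights, and these make the limits for energy, mass and fat up to ten times wider. The model predicts a normal serving, the label describes an enormous one, and the difference is squared when you calculate variance. You could end up funding a year's work to cure scatter that comes from the labels.

1. Freeze the model and put its predictions aside. Whoever reviews the labels should work without seeing them.

2. Sort the dishes by mass and by each nutrient, and examine the extremes for impossibilities, such as a serving of several kilograms.

3. Go through the ingredient records too. Flag unusual weights and lists that fail to add up to the stated dish mass. A dish can have a sensible mass while one ingredient, and hence its calorie total, is wildly wrong.

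4. Correct gross weight errors using the dish image or other independent evidence. Then rebuild mass and all nutrient totals from the ingredients. Do not alter or drop a dish just because the model misses it badly. Difficult meals, such as complex salads, belong in the assessment.

5. Subtract reference energy from predicted energy for every dish. Calculate the mean absolute error and the limits, which are the mean difference ± 1.96 times the standard deviation of the differences. Do this with the original labels and again with the corrected ones.

6. A convenient layout for the memo is one column for each label set, with a note of how many records changed. The original column allows comparison with published scores. Explain that the gap between columns measures the effect of the label repairs, since the model is identical in both.

Recommend the pilot if the corrected limits fit the dietitians' tolerance, and further development if they do not.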